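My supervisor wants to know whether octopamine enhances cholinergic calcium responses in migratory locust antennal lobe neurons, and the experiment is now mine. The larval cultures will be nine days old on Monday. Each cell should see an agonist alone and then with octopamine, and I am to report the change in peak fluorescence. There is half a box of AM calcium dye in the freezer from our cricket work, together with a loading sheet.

The freezer dye is tempting, but success in crickets does not validate it here. Cultured locust neurons move several common AM indicators into internal compartments and out of the cell quite quickly. Since octopamine comes second, a deteriorating signal could cancel a real enhancement, and no detrending would bring it back. Those failures are one laboratory's qualitative observations, so our dye can have a trial, but my default is Cal-520 AM.

First, I will wash the cultures for 10 minutes in L15 buffered with 10 mM HEPES to pH 7.3. They will then sit in the same medium with 8 µM Cal-520 AM for 90 minutes at 30 °C.

Second, I will rehearse a full session with each dye. I need an even, steady glow. Granules would suggest sequestration, and dimming outside the illuminated area would suggest escape.

Third, I will add 5 µM calcimycin early to some dishes and late to others. As an ionophore it needs no receptors, so it tests whether the dye reports calcium. A late drop means shorter sessions or different loading. If nothing works, I will inject dye.

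Fourth, I will record under continuous perfusion with dim 475 nm light, taking 500 ms exposures every 2 seconds with 4 × 4 binning. Ten baseline minutes should reveal spontaneous transients. Each stimulus will be 10 µM carbachol for 1 minute, with 9 minutes of washout, since surface acetylcholinesterase would break down acetylcholine. Controls without octopamine must give similar repeated peaks and return to baseline. Calcimycin ends every run.

Finally, I will subtract background frame by frame and compute ΔF/F = (F − F₀)/F₀, taking F₀ before treatment. Each response becomes 100 × (peak ΔF/F − prestimulus ΔF/F)/(calcimycin peak ΔF/F). Anything beyond about 110% deserves inspection for damage, but automatic exclusion could discard the enhancement I am seeking.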